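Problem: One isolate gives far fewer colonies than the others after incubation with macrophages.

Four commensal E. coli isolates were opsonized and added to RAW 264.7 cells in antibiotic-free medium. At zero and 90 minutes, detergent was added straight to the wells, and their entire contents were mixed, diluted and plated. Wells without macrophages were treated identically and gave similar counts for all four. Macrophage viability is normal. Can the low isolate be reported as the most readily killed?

Yes, provided the difference holds in independent repeats.

A low count can mislead when infected cells sit in gentamicin and only the washed monolayer is plated. Bacteria that leave their macrophages alive then die in the drug, and their loss is credited to the macrophages, even while host viability looks normal. That design calls for a separate measurement of release.

Here the medium contained no antibiotic, and it was harvested together with the cells. Any bacterium that came back out alive could still form a colony. Exit cannot explain the missing counts, so use the ordinary analysis.

1. For each isolate, divide the 90-minute count by the starting count.
2. Calculate the same ratio for its wells without macrophages.
3. Divide the first ratio by the second to allow for growth or death in the medium alone.
4. Rank the isolates by this value, and show the variation between experiments.

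Report the result as net survival in the presence of macrophages, since a whole-well count reflects uptake and growth as well as killing.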